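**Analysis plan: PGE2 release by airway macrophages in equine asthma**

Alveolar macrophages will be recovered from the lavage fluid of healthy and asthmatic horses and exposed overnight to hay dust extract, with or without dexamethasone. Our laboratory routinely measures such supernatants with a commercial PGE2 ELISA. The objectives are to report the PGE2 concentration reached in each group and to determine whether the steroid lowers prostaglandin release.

Absolute concentrations will come from isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA alone could inflate them, most likely through antibody binding to other cyclooxygenase products from activated macrophages.

Cell-free supernatants will be divided and snap-frozen on collection. Each 1 mL LC-MS/MS sample will receive 2.5 ng PGE2-d4 ahead of extraction to account for losses. Authentic standards must confirm that the C18 column resolves PGE2 from PGD2, as their monitored transition is identical. Concentration will equal the mass obtained from the PGE2/PGE2-d4 area ratio and same-batch calibration curve, divided by sample volume.

Overestimation is not a consistent finding across laboratories and may not occur with horse cells. We will therefore report paired ELISA/LC-MS/MS ratios separately for each group and treatment. Ratios close to one will support the kit, and no correction will be shared between conditions.

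ELISA results, labeled as immunoreactive prostaglandins, will indicate whether overall output falls with dexamethasone. Conclusions about PGE2 itself will rely on LC-MS/MS, since the assays could diverge if treatment redirects synthesis among prostaglandins.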